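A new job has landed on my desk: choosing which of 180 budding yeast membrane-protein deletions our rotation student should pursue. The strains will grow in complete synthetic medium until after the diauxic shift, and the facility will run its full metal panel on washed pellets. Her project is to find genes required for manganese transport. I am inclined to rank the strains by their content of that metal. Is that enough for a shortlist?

When does ranking on the transported metal let me down? In yeast grown this way, it happens with high-affinity iron uptake. A mutant can hold a normal amount of iron while its molybdenum goes up, so for that search I would select on high Mo as well as low Fe or Cu.

But she is after manganese transport. Losing Smf1, Smf2 or Pmr1 clearly changes cellular Mn, so the obvious readout responds to the defects she cares about. I have no reason to bring in an indirect marker.

I'll ask for four cultures per strain, with wild type and those three deletions as controls. The pellets should all get the same EDTA and water washes, and I'll normalize the readings for biomass and plate. I want both tails of the distribution, because impaired import can lower Mn, while impaired removal through the secretory pathway raises it.

She will get the strains whose Mn differs from wild type at a false discovery rate of 0.05, ordered by the size of the change.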